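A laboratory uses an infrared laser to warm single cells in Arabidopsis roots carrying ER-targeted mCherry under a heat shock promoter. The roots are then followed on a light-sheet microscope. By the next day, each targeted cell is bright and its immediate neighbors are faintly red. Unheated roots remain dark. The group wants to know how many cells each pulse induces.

**Question 1. The usual approach counts every cell above background as induced. What is its flaw?**

The construct can also yield free mCherry, which is small enough to cross plasmodesmata. One induced cell can then produce a reproducible halo that resembles the effect of spreading heat. Unheated controls cannot reveal this because they contain no source.

**Question 2. How can the group tell the explanations apart?**

They should image thin sections through the neighbors' nuclei at high magnification, exposing for the faint signal and using a confocal if necessary. An ER network around a dark nucleus supports induction. Filled nuclei and cytoplasm, fading away from an ER-labeled target, suggest movement. Haze crossing cell boundaries suggests optical spillover.

**Question 3. What should they count, and how certain is the result?**

They should count cells with clear ER signal, allowing for division since the pulse. Cells with only free signal are probable recipients, although weak induction is not excluded. The range of movement is not established, so they should repeat the pulses with ER-targeted CFP at comparable sensitivity and see whether the halo disappears.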